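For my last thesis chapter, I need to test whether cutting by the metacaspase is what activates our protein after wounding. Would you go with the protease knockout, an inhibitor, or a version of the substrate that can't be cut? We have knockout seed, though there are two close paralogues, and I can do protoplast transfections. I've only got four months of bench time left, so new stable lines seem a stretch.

I'd use the uncleavable substrate in protoplasts, with the knockout as support. Only the substrate mutant tests whether cutting this particular protein matters. The paralogues could mask a knockout effect, and inhibitors hit other proteases too.

- In month one, change the arginine or lysine before the cut to alanine. Make a second version removing nearby basic residues, since metacaspases can use those instead. Also clone the fragment you think is active, and sow plants weekly. If the site is unmapped, choose candidates from the fragment sizes.
- In month two, compare tagged wild type, mutants, fragment and empty vector. Start with 10 to 20 µg DNA per 20,000 to 40,000 protoplasts and 6 to 16 hours of expression, scaling up for blots. Confirm resistance, similar abundance and normal localization.
- In month three, measure activity with your best reporter or target gene in at least three independent preparations, ideally from plants lacking the substrate. That leaves month four for repeats.

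The convincing result is that wild type is cut and activated on stimulation, the mutant is neither, and the fragment is active without a stimulus.

Pilot the stimulus first, because protoplasting is itself a wound and may already trigger cleavage. Rest the cells, compare untreated and mechanically damaged samples, and harvest directly into hot SDS buffer with EGTA, since most plant metacaspases are calcium activated and can cut during extraction. If background cleavage stays high, agroinfiltrate the constructs into Nicotiana benthamiana and wound the leaves two or three days later.

Meanwhile, wound knockout and wild-type plants and follow cleavage, if you have an antibody, and downstream responses from about five minutes to a few hours. A partial reduction is useful, while no change is inconclusive. I'd only add an inhibitor such as Z-VRPR-fmk if the knockout still cuts and you need evidence for redundancy.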